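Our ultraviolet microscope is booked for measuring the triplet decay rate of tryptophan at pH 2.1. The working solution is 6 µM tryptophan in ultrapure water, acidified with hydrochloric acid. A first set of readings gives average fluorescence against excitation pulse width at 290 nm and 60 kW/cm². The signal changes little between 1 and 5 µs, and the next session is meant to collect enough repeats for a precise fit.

1. Remake the solution with 40 mM HEPES (0.477 g per 50 mL), adjusting to pH 2.1 before topping up. In unbuffered acid, fluorescence climbs over 0.5–10 µs and cancels the triplet decay, so repeats cannot help. Slow, light-driven protonation changes are the likely cause. HEPES evidently speeds proton exchange, even this far below its buffering range.

2. Compare concentrations from 0 to 40 mM at your highest irradiance. Check that the shape stops changing, because a falling curve can still conceal a rise.

3. Fit only the fully buffered curves, since the others can understate the triplet.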